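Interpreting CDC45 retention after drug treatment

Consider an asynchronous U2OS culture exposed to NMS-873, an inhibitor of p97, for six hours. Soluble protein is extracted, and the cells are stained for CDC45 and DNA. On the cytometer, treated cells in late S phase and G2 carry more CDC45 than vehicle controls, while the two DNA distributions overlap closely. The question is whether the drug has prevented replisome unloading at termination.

A photograph of a road can look the same whether the cars are moving or stopped. DNA distributions share this weakness, and prolonged p97 inhibition appears to halt cells all around the cycle. Since stalled forks keep their CDC45, overlooking the halt exaggerates the unloading defect.

To detect movement, mark cells before treating them. Pulse sister dishes with 10 µM EdU for 30 minutes, take a starting sample, and wash the remainder into drug or vehicle. Sample halfway, at the endpoint, and when controls finish replicating. Express the mean DNA signal of undivided EdU-positive cells as (mean − G1 peak)/(G2 peak − G1 peak). In controls, this should rise from roughly 0.5 towards 1.

An equal rise under the drug, with normal synthesis in a separate final pulse, lets excess G2 CDC45 count as evidence of failed unloading. A smaller rise means that stalled replisomes may contribute, even at matched DNA content, and the conclusion needs support from LRR1 or UBXN7 depletion. Repeat this measurement for each cell line and dose.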